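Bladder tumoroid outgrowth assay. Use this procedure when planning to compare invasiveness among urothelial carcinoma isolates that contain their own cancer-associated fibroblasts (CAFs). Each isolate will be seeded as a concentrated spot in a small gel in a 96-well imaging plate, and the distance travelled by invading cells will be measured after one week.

1. Set 30 µL of pure 4 mg/mL Matrigel for two hours. Omit collagen, which makes small gels densely seeded with head and neck tumour cells and CAFs collapse in about five days.
2. Spot 5,000 cells on top, the placement known to last a week with those cultures.
3. Feed complete endothelial growth medium and CAF-conditioned medium 1:1, because this supplies the invasion that ordinary serum medium does not.
4. Pilot it first, since bladder is a different tumour type. If cells invade and gels hold, proceed. If gels contract, measure earlier.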